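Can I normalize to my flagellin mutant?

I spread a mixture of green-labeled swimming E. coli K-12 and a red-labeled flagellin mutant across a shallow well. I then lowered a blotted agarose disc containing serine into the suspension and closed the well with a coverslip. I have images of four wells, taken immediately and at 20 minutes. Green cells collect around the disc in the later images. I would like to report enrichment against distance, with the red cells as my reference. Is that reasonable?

Best answer: Yes, the ordinary normalization suits your experiment.

Non-swimmers can be a poor reference when a gel is cast first and the suspension is loaded around it. A stagnant, cell-free layer probably remains against the gel. Swimmers cross it in seconds, whereas non-swimmers can take hours, so dividing by their counts exaggerates attraction. You lowered a blotted disc into cells that were already in place. Both strains occupied the liquid that now borders the gel, and neither had such a layer to cross.

You can therefore proceed as usual.

1. Trace the edge of the disc in a transmitted-light image and call that zero distance.
2. Draw bands about 10 µm wide parallel to the edge. Sample opposite sides of the disc, so that any lopsidedness from drift is visible.
3. Count green and red cells in each band at 20 minutes, and divide by the band's area to get densities.
4. Divide each color's profile by its own plateau far from the disc. This removes any difference in how much of each strain you added.
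5. Calculate enrichment as E(x) = [green(x)/green(far)] / [red(x)/red(far)]. A value of one means no enrichment relative to the reference. If counts are noisy, include a longer stretch of the edge.
6. Apply the same calculation to your initial images to show how much the pattern developed during the incubation.
7. Average the two sides within each well, then report the mean and spread across your four wells, which are the independent replicates.

The red cells share the chamber depth and handling of the green ones, which makes them a useful internal reference. To attribute the accumulation specifically to serine, run the usual buffer-only disc in the same way and image it at the same time point.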